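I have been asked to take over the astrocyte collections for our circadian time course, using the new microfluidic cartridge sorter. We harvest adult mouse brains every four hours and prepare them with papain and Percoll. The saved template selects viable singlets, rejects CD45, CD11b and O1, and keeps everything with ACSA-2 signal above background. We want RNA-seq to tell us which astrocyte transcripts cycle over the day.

"Everything above background" catches my eye, because that includes the ACSA-2-intermediate events on any sorter. They would add neuronal transcripts as well as endothelial ones, and I could mistake their rhythms for astrocyte rhythms. I cannot count on neurons dying during preparation, since a piece without a nucleus can hold RNA and still look viable. I will split the positive gate into intermediate and high, adjust the dividing line using their distinct light scatter, and keep only high at every time point. Pilot qPCR for Snap25 and Pecam1 will check that both are strongly depleted.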